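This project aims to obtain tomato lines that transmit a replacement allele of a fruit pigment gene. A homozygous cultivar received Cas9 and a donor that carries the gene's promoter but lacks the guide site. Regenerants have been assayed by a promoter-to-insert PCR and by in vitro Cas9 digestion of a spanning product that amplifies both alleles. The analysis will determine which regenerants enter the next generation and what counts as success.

Advance regenerants with fully resistant amplicons and any junction band first, including oversized bands. Half-cut plants will fill remaining places, followed by mostly or fully cut plants. Cleavage will be calculated as cut signal over total signal, and runs will count only if the parental control cuts completely.

The rationale is that losing both sites probably indicates strong, early nuclease activity, which favors germline replacement. Oversized junctions remain eligible because targeting can finish by end joining on one side. Selecting apparent heterozygotes with correct junctions would admit chimeras and plants in which the promoter-bearing donor recombined and integrated elsewhere. Primers will be mapped against all transferred DNA to assess that route.

Each selection will be selfed and twelve offspring genotyped, with more where chimerism is suspected. Success requires offspring that retain the junction, lack the original allele and yield only donor-derived spanning sequence. Blotting and long-range PCR will establish the structure of both ends.

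Support for this ranking is slight and comes from another species, and end joining alone can produce resistance. We will therefore record transmission by digest class.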